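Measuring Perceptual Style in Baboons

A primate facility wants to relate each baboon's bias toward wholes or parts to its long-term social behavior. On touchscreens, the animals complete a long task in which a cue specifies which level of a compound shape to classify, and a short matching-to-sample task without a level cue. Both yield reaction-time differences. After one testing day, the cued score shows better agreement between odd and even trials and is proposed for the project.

Only one task directs attention to a level, and that may matter more than its consistency. In humans, directed bias retests around 0.3-0.4 despite good split-halves, while undirected matching can approach 0.7. A short task's split-half is also too uncertain to set a ceiling.

Evidence for matching latencies is slight, and baboons may differ. Repeat both tasks a week later, bootstrap animals for intervals, and choose by retest correlation. If matching retests at least as well as its low split-half, add trials before considering its removal.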